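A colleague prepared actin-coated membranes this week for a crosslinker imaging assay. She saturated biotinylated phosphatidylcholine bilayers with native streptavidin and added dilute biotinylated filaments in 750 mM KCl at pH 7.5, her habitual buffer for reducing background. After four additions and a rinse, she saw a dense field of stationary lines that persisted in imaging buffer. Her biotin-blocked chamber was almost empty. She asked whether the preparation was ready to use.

The preparation is sound. Loading in concentrated salt is a concern with avidin, because it removes the attraction between that positive protein and negative actin, leaving few filaments captured. Her linker is native streptavidin, which is negative at this pH, so there is no such attraction to lose. Here salt screens repulsion, and 750 mM lies within the appropriate 0.5–1 M range.

The stationary lines indicate full attachment, and the blocked chamber separately supports binding through biotin. She should keep her buffer and begin the assay.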